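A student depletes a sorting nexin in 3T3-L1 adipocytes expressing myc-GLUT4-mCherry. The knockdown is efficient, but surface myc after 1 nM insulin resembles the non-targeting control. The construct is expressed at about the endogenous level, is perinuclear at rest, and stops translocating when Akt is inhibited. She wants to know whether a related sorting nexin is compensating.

What can she conclude?

She knows only that the reporter was unaffected. Reporters passing these checks can still miss effects on native GLUT4.

What should precede a double knockdown?

She should repeat the single knockdown in parental adipocytes and stain endogenous surface GLUT4.

How can she qualify her line?

She should silence about ten known regulators in both lines, normalise to non-targeting controls, and regress reporter on parental responses, with endogenous transferrin receptor as a second cargo. Both slopes should approach one, with only replicate-level scatter. Flatness for GLUT4 alone implicates the reporter.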